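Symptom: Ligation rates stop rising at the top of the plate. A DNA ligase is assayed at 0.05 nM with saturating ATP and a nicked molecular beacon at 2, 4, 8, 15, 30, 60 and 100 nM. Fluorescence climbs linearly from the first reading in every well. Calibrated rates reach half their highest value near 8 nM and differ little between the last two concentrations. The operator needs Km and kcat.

Likely cause: The enzyme is saturating normally. A beacon can distort kinetics when its concentration reaches a few hundred nanomolar, where fluorescence may lag and apparent rates fall. That limit must be judged for each beacon, but this series ends at 100 nM, and every trace rises promptly with no downturn in rate. The plateau can be taken at face value.

Action: Keep all seven concentrations and fit v = Vmax[S]/(Km + [S]) by nonlinear regression. Divide Vmax by 0.05 nM to obtain kcat. No second assay is needed.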